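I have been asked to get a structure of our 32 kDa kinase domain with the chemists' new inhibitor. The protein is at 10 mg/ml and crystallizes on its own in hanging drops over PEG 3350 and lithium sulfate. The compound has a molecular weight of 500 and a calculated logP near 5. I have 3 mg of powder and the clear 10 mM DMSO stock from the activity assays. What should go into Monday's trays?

I should make a second stock in a surfactant vehicle and set it up beside the DMSO one. That clear tube says little about the drop, where diluted DMSO loses most of its solvent power. A compound this greasy could precipitate heavily enough to stop crystal growth, whereas micelles will probably keep it dispersed.

The vehicle is 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. One milligram of my powder in 200 µl makes 10 mM. I will mix 1 µl protein with 1 µl reservoir, then add 0.2 µl stock, giving about 0.9 mM inhibitor.

Each solvent gets a protein-free drop to reveal insoluble compound and an inhibitor-free drop to show whether the kinase tolerates the mixture. If DMSO gives heavy precipitate, I will switch solvent before cutting the dose, which could cost occupancy. If it gives the complex, I will keep it. The recipe has little evidence behind it, so these drops must decide, and only an omit map will convince me that the inhibitor is bound.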